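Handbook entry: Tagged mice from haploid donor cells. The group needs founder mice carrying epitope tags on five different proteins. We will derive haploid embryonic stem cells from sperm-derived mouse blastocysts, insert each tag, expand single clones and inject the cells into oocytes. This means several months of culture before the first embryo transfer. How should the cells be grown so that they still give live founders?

1. Use feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from plating onward. These stay constant while the base medium changes.
2. Start zona-free blastocysts in supplemented DMEM with 15% fetal bovine serum, because outgrowths started without serum fail to passage.
3. After one or two passages, move permanently to serum-free N2B27 (DMEM/F12 and Neurobasal with N2, B27 and GlutaMAX), including during editing. Cells left in serum gradually lose paternal H19 and IG-DMR methylation despite the inhibitors, so they yield fewer founders just when your tagged clones are ready.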